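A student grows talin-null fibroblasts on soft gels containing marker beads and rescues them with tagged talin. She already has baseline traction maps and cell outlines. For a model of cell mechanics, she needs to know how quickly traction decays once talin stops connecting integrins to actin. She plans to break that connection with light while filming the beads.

**1. What would a hasty decay constant get wrong?**

It could reflect slow release or light damage. A covalent PhoCl or PhoCl2c insert looks secure, but tension does not guarantee quick separation, and strong 405 nm light can itself retract adhesions.

**2. What should she build and do instead?**

She should split talin-1 after residue 447 and coexpress head–mCherry–AsLOV2 with Zdk2–YPet–rod. This noncovalent pair holds talin-scale loads for minutes in darkness. V416L is the most reliable variant because it rebinds about three times more slowly than wild type, limiting reconnection between pulses. After confirming that rescue requires both chains, she should image at 514 and 561 nm, avoiding 488 nm even for beads. Release takes repeated 458 nm pulses, starting near 3 mW/cm² with four scan iterations.

**3. When can she trust the fit?**

The rod should move inward while the head stays, and an identically lit, light-insensitive AsLOV2 control should keep pulling. If shorter pulse intervals speed the decay, the switch is still limiting her measurement.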